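A plaque assay is meant to count surviving parasites by the holes they clear in host cells. Toxoplasma with faulty mitochondrial DNA repair can survive the drug atovaquone, yet grow too slowly to clear holes within the customary week.

Electrical recordings from cultured cerebellar neurons should reveal what depleting the protein DPP6 does. Before about two weeks, they understate the effect, probably because the neurons are still maturing. Both measurements can precede the response they seek.

**Exercise.**

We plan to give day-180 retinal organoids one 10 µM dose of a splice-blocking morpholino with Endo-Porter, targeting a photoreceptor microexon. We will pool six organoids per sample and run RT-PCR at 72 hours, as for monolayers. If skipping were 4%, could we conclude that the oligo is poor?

**Solution.** The deadline comes from a quicker system, and until enough time passes, slow responses resemble failed ones. Skipped RNA corresponds to the plaque or the electrical change, so 4% could badly undersell a useful oligo. Delivery and RNA replacement are probably slow here.

We could not reject it. In mature organoids, skipping can build for weeks, reaching roughly a third of transcripts by week four, or over half with weekly dosing, although the evidence is limited. Compare single and weekly 10 µM doses for at least four weeks, with age-matched control-oligo samples. Try this before raising the concentration, since toxicity climbs from about 25 µM.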